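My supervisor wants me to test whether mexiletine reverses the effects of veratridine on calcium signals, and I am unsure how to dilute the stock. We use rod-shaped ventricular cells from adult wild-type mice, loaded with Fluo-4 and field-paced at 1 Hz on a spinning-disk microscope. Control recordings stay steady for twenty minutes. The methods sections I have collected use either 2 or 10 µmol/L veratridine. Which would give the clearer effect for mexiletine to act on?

Start at about 20 nmol/L instead, and let the number of unpaced transients guide you from there. It may look too dilute to matter, but you can expect extra peaks within minutes. Either of your options risks permanent calcium overload, which would make mexiletine appear useless.

Micromolar recipes generally suit voltage clamp, where membrane potential and internal sodium are imposed. Your cells can carry extra sodium over from one beat to the next and consequently extrude less calcium. That is the likely reason why modifying very few channels is enough.

Support for 20 nmol/L comes from just one laboratory, so try it on several cells first. Film continuously at 20 Hz or faster and mark every stimulus. Back off if cells begin to round up, and use small increments if no extra peaks appear. Settle where events continue and cells remain viable throughout.

Then give veratridine, add mexiletine, and withdraw mexiletine, allowing more than two minutes each. Compare unpaced counts in the closing 50 seconds, looking for a fall followed by a rebound.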